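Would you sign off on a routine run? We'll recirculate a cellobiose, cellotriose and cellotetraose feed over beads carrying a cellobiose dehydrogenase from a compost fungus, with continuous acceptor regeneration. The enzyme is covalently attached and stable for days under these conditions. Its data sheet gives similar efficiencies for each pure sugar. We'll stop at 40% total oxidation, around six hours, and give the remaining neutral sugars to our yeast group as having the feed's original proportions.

With beads, people generally ask about leaching or decay, but a covalently bound enzyme that lasts for days should manage six hours. I'd look instead at the promise about proportions, which turns solo performance into a claim about simultaneous reactions. The textbook competition formula allows that only if the constants still apply in the working mixture. If they don't, stopping partway leaves a residue enriched in whichever substrate loses out, and the overall conversion gives no sign of it.

In your run, the data sheet supplies the solo figures and the yeast group receives the residue. There is a particular reason for doubt: a fungal AA3_1 dehydrogenase can prefer cellotetraose in a mixture even though its efficiencies, and its separate time courses, are alike. The mechanism is unknown, and evidence from one enzyme can't tell us what your beads will do. If they behave that way, your colleagues would get less cellotetraose than stated, and might credit their yeast with consuming it.

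Before I sign, measure the preference on the beads, since similar single-sugar values are no assurance of even depletion. Do three small runs with the real feed, flow rate and acceptor system. Take samples at the start and near 20%, 40% and 60% oxidation. Quantify each sugar and its acid by hydrophilic interaction chromatography with individual calibrations, checking that every pair keeps a constant sum so that hydrolysis isn't mistaken for preference. If the three fractional conversions agree, proceed. Otherwise, give the yeast group the measured composition, or restore the proportions with pure sugars.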